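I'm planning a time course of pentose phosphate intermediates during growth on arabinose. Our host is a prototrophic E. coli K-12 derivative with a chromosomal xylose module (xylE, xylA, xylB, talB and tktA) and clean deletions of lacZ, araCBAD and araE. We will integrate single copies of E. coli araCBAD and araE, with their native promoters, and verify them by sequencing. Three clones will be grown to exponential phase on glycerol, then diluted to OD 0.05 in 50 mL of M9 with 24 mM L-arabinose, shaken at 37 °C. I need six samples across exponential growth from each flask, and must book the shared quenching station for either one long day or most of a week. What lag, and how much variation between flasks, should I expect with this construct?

Your construct restores the normal arabinose pathway under its normal regulation, so the starting expectation is ordinary K-12 growth. A lag of days would need something to block induction or metabolism.

Uptake is one candidate, because arabinose must enter to induce its own transporters. That feedback can split a population into induced and uninduced cells at micromolar concentrations, but your 24 mM is far above that range. You are also restoring araE, and araFGH is not among your deletions. Exponential glycerol precultures bring little catabolite repression and no stationary-phase recovery.

The xylose module is unlikely to interfere. Arabinose reaches xylulose 5-phosphate through AraA, AraB and AraD, and extra transketolase and transaldolase act downstream in a pathway that already supports growth. The lacZ deletion is irrelevant, prototrophy covers growth in M9, and sequencing addresses a damaged insert. Nothing here requires a rare mutation before growth can begin, which is what would typically give long, scattered lags.

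Carbon should last. You have 0.024 mol/L × 150 g/mol, or 3.6 g/L. Assuming a yield of 0.4 g/g and 0.4 g/L of biomass per OD unit, that supports an OD near 3.6 × 0.4/0.4 = 3.6, well beyond your sampling range.

For timing, OD 0.05 to 0.8 is sixteenfold, or four doublings. Assuming 60 to 90 minutes per doubling and up to an hour of lag, you need between 4 × 1 = 4 and 1 + 4 × 1.5 = 7 hours. Even a two-hour lag with two-hour doublings takes 2 + 4 × 2 = 10 hours. Overrunning a long day would require a substantial defect that your genotype gives no reason to expect.

Book the one long day, and take your six samples between about OD 0.1 and 0.8. Expect a lag of roughly an hour or less, possibly two, with flasks reaching a given OD within about an hour of each other. Those timings are estimates, but I am confident that you will not need the week.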